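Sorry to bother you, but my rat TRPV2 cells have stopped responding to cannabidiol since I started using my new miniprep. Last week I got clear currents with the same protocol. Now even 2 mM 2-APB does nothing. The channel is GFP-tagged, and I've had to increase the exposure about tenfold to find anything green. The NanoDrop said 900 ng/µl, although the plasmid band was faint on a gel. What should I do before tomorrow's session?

Your new miniprep probably contains much less plasmid than the NanoDrop says, so the cells are barely expressing the channel. RNA also absorbs at 260 nm, and carryover would explain the high reading, faint band and dim GFP together.

Retransfect today with the old prep if any remains, or borrow a proven aliquot. Use your usual amount, typically about 1 µg per 35 mm dish, and transfect a second dish with the new prep. If only the old one turns green, you have confirmed the cause. If both are dim, try fresh transfection reagent and another flask of cells.

If you only have the new prep, measure it with a dsDNA dye assay such as Qubit, or compare a linearized sample against a ladder of known mass. Run a diagnostic digest on the same gel to check that it is the right construct, and look for a fuzzy RNA cloud near the bottom. If the digest is right, transfect using the corrected concentration, ideally after RNase A treatment and a column cleanup, since RNA competes for the transfection reagent.

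If there is too little plasmid or the digest is wrong, start a culture tonight from a fresh colony of the verified clone. Before prepping it, check that RNase A was added to the resuspension buffer and that the bottle has been kept cold. That route means postponing patching by a day or two.

Tomorrow, check the dishes at last week's exposure before setting up. Patch clearly green cells and test the first with 2-APB, then use a fresh coverslip for CBD. If you still need ten times the exposure, save yourself the session.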